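Being present is easier than working, so tests of presence tend to give optimistic reports. Stem cells frozen in hydrogels can appear almost all alive a day after thawing, then secrete less and cease growing, probably because overly fast cooling inflicts damage that takes days to emerge.

Nerves in ageing mutant fruit flies can also keep up appearances. Stained for membrane, their branches look as long as ever, although the synapses along them are losing proteins. Neither measurement reaches the property that the researcher cares about.

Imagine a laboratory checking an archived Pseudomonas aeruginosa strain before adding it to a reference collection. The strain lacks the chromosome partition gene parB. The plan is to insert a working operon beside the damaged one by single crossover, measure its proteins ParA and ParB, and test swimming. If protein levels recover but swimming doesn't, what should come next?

Like living cells or long branches, normal protein levels promise more than they establish. Trusting them, the curator might reject the strain as harbouring some other mutation. Yet with parB, such an insertion can leave both motility and chromosome segregation defective. The evidence is slim and the cause unknown.

The next move is to rebuild the original locus. A counterselectable marker such as sacB, included from the start, allows selection of a second crossover. After PCR and sequencing confirm that vector, duplication and mutation are gone, retest swimming and score at least 5,000 cells for missing chromosomes against matched controls. Recovery places the defect in the replaced region.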